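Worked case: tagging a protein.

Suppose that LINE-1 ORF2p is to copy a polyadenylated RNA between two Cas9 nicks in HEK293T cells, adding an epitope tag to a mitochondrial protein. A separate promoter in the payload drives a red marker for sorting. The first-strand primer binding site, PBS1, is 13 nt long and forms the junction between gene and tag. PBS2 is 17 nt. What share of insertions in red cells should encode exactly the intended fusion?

Begin by asking what fixes the point at which copying starts. Here it is annealing alone. That is a weak guarantee when a polymerase is drawn to some other part of the template and is lenient about pairing, since the primer can be extended from either place.

For ORF2p, the competing place is probably the poly(A) tail. Starting there copies the RNA between PBS1 and the tail into the genome, often with an A/T run or a second PBS1. Such additions, along with deletions whose cause may differ, would fall between gene and tag and could break the reading frame. The marker has its own promoter, so counting red cells would overestimate correct fusions.

The working estimate is about half. This cannot be calculated from the design. It is a rough, locus-dependent figure for clean first-strand junctions with a 13 nt site, and it applies even when PBS2 is over 95% clean. To improve it, extend both sites to about 30 nt, which can give around 80% at PBS1 with little change in insertion rate. Stop there, since 50 nt lowers efficiency. Then sequence both junctions separately, and confirm the payload with reads spanning the insertion.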